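A few glowing cells in an epithelial culture are easily taken as proof that a reporter has entered the sheet. They can instead be stray cells perched on top, which a flattened image merges with the layer below. Side views reveal the difference.

Our microscopy users face a similar trap with caveolae, small pockets in the membrane. Protein on an adjacent clathrin-coated pit can seem to be theirs until clathrin gets its own color. In both cases, a structure is credited with whatever the instrument cannot separate from it.

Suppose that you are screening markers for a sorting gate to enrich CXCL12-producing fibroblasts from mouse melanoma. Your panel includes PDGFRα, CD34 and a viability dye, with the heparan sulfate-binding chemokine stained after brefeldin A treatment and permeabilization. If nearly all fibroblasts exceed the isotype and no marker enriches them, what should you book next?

The cytometer also merges layers, and here the overlying one is captured chemokine. Weak producers look positive, so you could discard a useful marker. CD34 is one: in this model, CD34-high cells are richer in transcript, while CD34-low staining is mainly superficial.

Your permeabilized stain counts that bound protein despite the secretion block and isotype. Unlike stray cells, it cannot be excluded cell by cell, so book two matched tubes per tumor. Stain one cold before fixation and permeabilization, and one afterwards. Rescreen your markers against the difference in background-corrected medians, an approximate internal signal. Then book a sort and verify each candidate gate by Cxcl12 qPCR.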